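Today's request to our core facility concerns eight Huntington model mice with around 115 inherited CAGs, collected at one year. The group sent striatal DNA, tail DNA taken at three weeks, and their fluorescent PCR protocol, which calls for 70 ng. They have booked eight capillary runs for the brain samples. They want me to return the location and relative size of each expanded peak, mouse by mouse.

I should book five independent PCRs per brain, making forty capillary runs. With just one each, I couldn't distinguish a lasting peak from an accident of amplification. Although 70 ng is nearly 10,000 genomes, the number that actually amplifies may be far lower, which could explain why such peaks drift and change height from tube to tube.

There is little evidence on how large this effect usually is, so five is provisional. I'll first try eight reactions on each of three samples, plus repeat injections of one product for machine noise. Dividing the standard deviation between reactions by the standard error they want, then squaring, tells me whether to book more.

For analysis, I'll anchor length and width on the tails, scale traces to equal area, and fit Gaussians up to about 98% coverage. Matches must be much tighter than the peak spacing. The group will get means and standard deviations for location, height and area, with a column saying how often each peak appeared. I'll label doubtful peaks, and if those dominate, I'll send the mean profile and expanded fraction instead.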